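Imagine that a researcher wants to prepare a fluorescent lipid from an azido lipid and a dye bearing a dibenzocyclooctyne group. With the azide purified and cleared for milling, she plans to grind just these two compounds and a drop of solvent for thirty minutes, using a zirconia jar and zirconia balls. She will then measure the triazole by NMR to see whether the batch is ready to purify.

Question 1. When can a short milled click reaction without additives give a misleading impression?

It can mislead when copper metal is the catalyst and a low yield is taken as grounds to reject it. For a bulky tetraphenylethene azide and propiolamide over mesh, sodium ascorbate lifts the three-hour yield about threefold, and eight hours with it more than doubles that. That pair needs one equivalent and six to eight hours before the mesh is judged.

Question 2. Which feature of the lipid reaction decides whether this concern applies?

The alkyne is a strained cyclooctyne. Ring strain drives its cycloaddition with the azide, and no copper catalyst is involved. There is consequently no copper for ascorbate to assist and no catalyst to reject by mistake.

Question 3. What should she do?

She should follow her original plan and leave out ascorbate. She should mill for thirty minutes, check the NMR spectrum, and purify the fluorescent lipid once the limiting reactant has been consumed.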